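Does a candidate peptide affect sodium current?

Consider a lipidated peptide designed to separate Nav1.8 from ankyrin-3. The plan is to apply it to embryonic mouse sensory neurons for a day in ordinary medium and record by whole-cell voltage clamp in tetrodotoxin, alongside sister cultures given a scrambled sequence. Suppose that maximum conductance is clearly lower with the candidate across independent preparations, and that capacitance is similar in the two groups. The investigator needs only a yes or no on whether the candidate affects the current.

The answer is yes, and the ordinary comparison is enough to support it. Express the candidate's mean maximum conductance as a fraction of the same-day scrambled mean, subtract that fraction from one, and report the reduction with its uncertainty and the culture conditions. Because capacitance is similar, a difference in membrane area is not inflating the drop per picofarad.

Experiments of this design can mislead when they come out negative. In embryonic mouse sensory neurons, a peptide that displaces Nav1.8 from ankyrin-3 can leave conductance apparently normal at rest, yet reduce it by about a third once the cells are stimulated with cAMP. A candidate that showed nothing would therefore need a test with 8-Br-cAMP, added after pretreatment to both peptide and scrambled cultures, before anyone discarded it.

Here, however, the reduction is already plain. Leaving out stimulation can conceal an effect, but it does not manufacture a difference from the scrambled control. A stimulated experiment is unnecessary for the question being asked. Accept the result and record that the candidate lowers the current.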